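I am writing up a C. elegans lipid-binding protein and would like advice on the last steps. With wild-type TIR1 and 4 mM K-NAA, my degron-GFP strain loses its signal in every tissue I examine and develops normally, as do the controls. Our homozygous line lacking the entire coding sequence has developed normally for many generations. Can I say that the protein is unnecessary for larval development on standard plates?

Yes, go ahead and write it up. When a negative rests on degradation alone, you need both IAA and K-NAA at 4 mM with matched controls, because one may reveal a phenotype that the other misses despite GFP loss.

Your deletion line already settles the question. Those animals develop without any of the protein, and after many homozygous generations there is no maternal supply either. Another auxin could not remove more. Present the deletion as the main evidence, add the K-NAA result as support, and state your growth conditions.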